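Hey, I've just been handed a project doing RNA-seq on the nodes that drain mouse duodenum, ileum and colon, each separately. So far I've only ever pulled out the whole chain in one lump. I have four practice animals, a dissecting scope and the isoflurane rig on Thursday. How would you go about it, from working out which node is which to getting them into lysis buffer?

I'd map drainage with black Chinese calligraphy ink in two mice, then rehearse clean, undyed collection in the other two. It stays local and drains within seconds, whereas India ink can sit without draining and 2% Evans or Chicago blue spreads too widely to separate segments.

1. Under terminal isoflurane (3 to 4% induction, 1.5 to 2% maintenance), with warming and approved analgesia, open the abdomen and fan out the mesentery, using the caecum for orientation.
2. Inject 10 µl of ink subserosally with a 29G or finer needle. Follow the lymphatic to its node and photograph at one minute. AMI ink works, but brands may differ, so start in the ileum and change ink if a good pocket doesn't drain.
3. Expect duodenal drainage at the chain's upper end and ileal drainage towards the caecal end, beside the separate caecal and proximal colonic node. The transverse colon has its own smaller node. Check separately near the pancreas for upper duodenal nodes and near the aortic bifurcation for distal colonic drainage.
4. For collection, euthanise and identify every node before cutting, because the landmarks vanish once the chain is out. Trim fat in cold PBS, cleaning tools between nodes. Avoid pancreas, whose RNases ruin samples.
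5. Homogenise each immediately in 350 µl RLT Plus with 1% beta-mercaptoethanol and freeze on dry ice, ideally within ten minutes of death. Use RNAlater if homogenising must wait.

Extract the practice samples with a micro column kit, aiming for a RIN of 8 or above. If the map is still ambiguous, spend mouse three on that too.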